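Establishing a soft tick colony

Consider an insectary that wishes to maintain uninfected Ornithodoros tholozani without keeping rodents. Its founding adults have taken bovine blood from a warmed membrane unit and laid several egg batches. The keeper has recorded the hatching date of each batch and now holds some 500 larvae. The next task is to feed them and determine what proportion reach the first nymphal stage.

The larval meal is given by immersion. Although older stages accept a membrane, larvae appear too small to attach, and a colony relying on one may stall at this point. Submerged larvae generally survive and can engorge.

Between 14 and 32 days after hatching, groups of five are placed in 100 µL of heparinized bovine blood and kept at 35°C overnight. They are then rinsed three times with phosphate-buffered saline and dried, and each engorged larva is housed alone. Because these conditions have not been optimized, the keeper confirms that a few tubes yield nymphs before expanding.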